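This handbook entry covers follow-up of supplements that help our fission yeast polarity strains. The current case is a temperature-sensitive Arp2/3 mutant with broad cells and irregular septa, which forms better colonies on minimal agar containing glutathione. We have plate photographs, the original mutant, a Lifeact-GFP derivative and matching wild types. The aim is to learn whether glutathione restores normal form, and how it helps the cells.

Do not rely on the fluorescent derivative alone. Lifeact alters actin dynamics and can partly normalize shape in both treated and untreated cells, shrinking the difference between them.

1. Begin with untagged cells stained with calcofluor. Score width at the septum, septum curvature, septum number and staining intensity separately, since they need not respond together. Confirm the growth benefit under imaging conditions, because plate rescue may vanish in overnight liquid culture.

2. Image all eight combinations of wild type or mutant, tag or no tag, and glutathione or none. This is the essential control. If tagging makes the untreated mutant look more normal, the reporter suppresses the defect. Neither growth curves nor persistently dispersed patches can establish that it is neutral.

3. Within each biological replicate, calculate rescue = untreated width − treated width, then masking = untagged rescue − tagged rescue. Report mean masking with a confidence interval. If the tag moves the baseline or response, use untagged cells and view actin with phalloidin.

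4. Delete a glutathione-degrading enzyme and measure growth over twofold dilutions. A higher required dose suggests that breakdown products feed the cells. Stronger rescue points to intact glutathione. No change is inconclusive, as other breakdown routes may suffice.

5. Repeat the imaging in that background at an effective dose, because a shape response may appear only when degradation is impaired. Include untreated double mutants, since the deletion itself can improve shape.

6. Supply glutamate, cysteine and glycine instead, and separately delete the glutathione importer. If intact glutathione acts inside cells, the amino acids should rescue poorly and importer loss should abolish rescue.

Support for masking is qualitative and comes from one mutant. It establishes neither a shared mechanism nor restored patches. If clearly defective untagged cells grow better without structural improvement, the reporter does not explain that negative result.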